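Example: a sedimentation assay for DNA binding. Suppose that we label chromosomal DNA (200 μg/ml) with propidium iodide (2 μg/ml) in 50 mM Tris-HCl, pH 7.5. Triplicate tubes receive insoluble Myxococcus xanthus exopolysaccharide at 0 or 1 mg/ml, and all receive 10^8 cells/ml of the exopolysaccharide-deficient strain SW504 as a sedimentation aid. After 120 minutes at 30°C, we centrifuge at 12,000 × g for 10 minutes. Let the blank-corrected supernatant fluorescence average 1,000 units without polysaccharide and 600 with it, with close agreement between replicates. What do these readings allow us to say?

The first consideration is whether fluorescence tracks DNA. At 200 μg/ml, DNA supplies roughly 300 μM base pairs, while propidium iodide is about 3 μM, or one dye per hundred base pairs. With a dissociation constant around the micromolar range, nearly all the dye is bound. Although dye is limiting, it is spread across the DNA before centrifugation and goes into the pellet with it. The supernatant signal should therefore fall roughly in proportion to the DNA removed.

The polysaccharide could instead capture the cationic dye and leave the DNA behind. To take 40% of it, however, it would have to compete with a large excess of intercalation sites. Even a generous estimate of 1 mM anionic sites would need a dissociation constant of roughly 10 μM, which is improbably tight for simple electrostatic binding in 50 mM Tris. DNA contaminating the polysaccharide would likewise need to exceed roughly a tenth of its mass to draw off that much dye.

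The cells could also pull down DNA or dye, but they are present in both sets of tubes, so their independent contribution is already included in the 1,000-unit reading. Their capacity is small as well. At roughly 10 to 20 fg per cell, their own DNA amounts to 1 to 2 μg/ml, about 1% of that added, even if every cell became permeable. Accounting for the drop by surface binding would require each cell to acquire around 800 fg of DNA, comparable to its own wet mass.

The readings support association of DNA with the insoluble polysaccharide. About 40% of the otherwise soluble DNA co-sediments, corresponding to roughly 80 μg per mg of polysaccharide if little is lost in the control. This single condition does not establish affinity, maximum capacity or the nature of the interaction, which would require a concentration series and further tests.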